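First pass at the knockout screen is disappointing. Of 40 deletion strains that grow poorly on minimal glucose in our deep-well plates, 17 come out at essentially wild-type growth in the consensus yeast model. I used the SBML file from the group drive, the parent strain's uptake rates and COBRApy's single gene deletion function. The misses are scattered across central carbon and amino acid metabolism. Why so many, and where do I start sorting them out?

The likeliest reason is that FBA uses isoenzymes and bypasses at whatever capacity it needs, while real cells may barely express them. Many misses are therefore normal, especially for slow growers.

Check the shared file first, though. Print model.medium and close any amino acid uptakes your plates don't supply, since these rescue biosynthetic knockouts. Compare against a fresh yeast-GEM download.

Next, see which reactions each of the 17 deletions disables. If none, inspect the gene rule for a minor isoenzyme or complex subunits wrongly joined by "or", then knock out the reaction directly. If growth drops, the rule explains the miss. Otherwise, use parsimonious FBA to find the bypass, or check whether the biomass equation omits the pathway's product.

Try MOMA on the remainder, and retest those strains in shake flasks, because deep wells can become oxygen limited.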